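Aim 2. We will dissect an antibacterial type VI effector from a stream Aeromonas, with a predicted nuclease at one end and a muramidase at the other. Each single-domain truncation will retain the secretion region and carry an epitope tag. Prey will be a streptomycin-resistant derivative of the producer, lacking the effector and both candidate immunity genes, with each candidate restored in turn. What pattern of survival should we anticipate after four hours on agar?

Review. Every readout in this aim comes from one target, presumed sensitive because its known defences have been removed. Sensitivity doesn't follow from that removal. If a target tolerates an activity anyway, both the activity and whatever counteracts it become invisible, since there is no injury to prevent.

Here the target is the producer itself. You may well see the nuclease kill, one gene protect, and the muramidase do nothing despite being secreted. You would then report one toxin and one immunity protein where there could be two of each. A delivered Aeromonas cell-wall domain can spare immunity-deleted kin and still kill E. coli. The evidence is narrow and the reason unknown, but neither your tag nor a catalytic mutant would expose the omission.

Please repeat the mapping in a second species. First check that each domain harms E. coli when expressed there, sending the muramidase to the periplasm. Delete the attacker's antibacterial effectors, keeping its immunity and structural genes, because foreign prey would otherwise die regardless of your construct. Confirm that it still secretes Hcp but kills no more than a secretion-deficient mutant. Then supply empty vector, full effector or either truncation, and challenge both species carrying neither candidate, each alone or both. Assign a pair wherever just one candidate protects against a truncation.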